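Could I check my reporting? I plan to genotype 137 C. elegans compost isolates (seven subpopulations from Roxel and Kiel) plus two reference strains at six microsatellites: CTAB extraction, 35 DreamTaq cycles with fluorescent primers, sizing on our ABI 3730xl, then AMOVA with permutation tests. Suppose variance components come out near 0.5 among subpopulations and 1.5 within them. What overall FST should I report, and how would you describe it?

The arithmetic is the among-subpopulation component divided by the total, 0.5/(0.5 + 1.5) = 0.25. If that figure proved wrong despite clean reference strains, I would look first at the conversion of fragment lengths into alleles. Apparent length depends on the dye, polymer, size standard and Taq's addition of a terminal A, so your repeat numbers could disagree with earlier calls, and two references cannot check every allele.

However, AMOVA only needs your isolates to be scored consistently with one another. A constant offset at a locus changes neither which alleles match nor the size differences between them. To create false differentiation, errors would have to track subpopulation, for example through plates being binned differently. Even then, a few miscalled strains at one of six loci would probably move the estimate by roughly 0.01 or less. With one chemistry, one instrument and common bins, a material distortion is unlikely. Calibration would matter if you merged your calls with another dataset.

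The other consideration is selfing, which leaves C. elegans largely homozygous, so an isolate's two alleles are not independent draws. Permuting them separately would exaggerate significance, but permuting whole isolates avoids this, and the variance ratio remains a valid description of your samples.

I would report FST = 0.25, calculated from the 137 wild isolates without the reference strains, together with its permutation P value. If that test supports it, you could write: "Subpopulations showed substantial genetic differentiation (AMOVA, FST = 0.25), with 25% of variation among subpopulations and 75% within them." State that distances were based on allele identity, or label the statistic RST if you used squared repeat differences. The figure describes differentiation across all seven subpopulations, so a specific claim about Roxel versus Kiel would need location as an additional AMOVA level.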